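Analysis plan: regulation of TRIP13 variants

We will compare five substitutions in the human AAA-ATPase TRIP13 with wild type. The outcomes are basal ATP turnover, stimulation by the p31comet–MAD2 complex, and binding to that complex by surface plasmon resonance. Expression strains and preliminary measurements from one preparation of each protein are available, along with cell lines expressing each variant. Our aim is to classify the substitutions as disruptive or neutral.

These measurements arise from proteins that have spent hours in purification buffers, whose nucleotide content can leave a lasting, variant-specific effect. A single protocol may thus produce an apparent loss of function or hide a defect, even after a short ATP incubation. Our central comparison will therefore cross every genotype with two purification conditions. Because support for this comes from one enzyme at one ADP concentration, we will first pilot both with TRIP13.

1. We will divide every harvest, including wild type, before lysis. One portion will receive no nucleotide. The other will have 1 mM ADP in all buffers, including size exclusion. Magnesium and other components will match.
2. We will measure protein by Bradford to avoid ADP absorbance and tabulate yields. Better recovery with ADP will be a warning, but good recovery will exempt no variant.
3. We will calculate free ADP carryover as buffer concentration divided by dilution factor. A fiftyfold dilution leaves 20 µM, and all assays will be adjusted to the same final level.
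4. We will report specific activity alone, specific activity with saturating partner, and their ratio, since a raised basal rate can itself lower fold stimulation.
5. We will record binding for both preparations with equal ATP in sample and running buffer. We will inspect dissociation for failure to release.
6. We will compare each variant with wild type from the same condition, treating independent purifications as replicates.

Defects present in both conditions will be attributed to the substitution with greater confidence. A neutral classification will require normal behaviour in both. Binding in either will establish that the variant can bind, and discordant results will be reported together without assuming that ADP gives the truer answer.

Finally, a variant that functions in cells despite apparently losing a required interaction will be repurified. We will propose no mechanism before measuring folding, assembly and bound nucleotide.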